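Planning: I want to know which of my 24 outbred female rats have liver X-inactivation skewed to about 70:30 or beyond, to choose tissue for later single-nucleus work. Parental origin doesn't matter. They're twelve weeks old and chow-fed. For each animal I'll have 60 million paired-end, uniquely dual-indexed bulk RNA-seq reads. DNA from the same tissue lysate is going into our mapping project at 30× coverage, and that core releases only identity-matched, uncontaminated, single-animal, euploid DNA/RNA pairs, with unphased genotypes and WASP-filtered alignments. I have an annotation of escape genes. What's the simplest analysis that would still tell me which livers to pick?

The obvious measure is allelic imbalance at heterozygous X-linked sites, but the familiar version uses inbred crosses, where every allele can be assigned to a chromosome. My genotypes are unphased, so summing reference reads across genes would average even a strongly skewed liver towards one half. Since I don't care about direction, I can take the larger allele fraction at each site instead.

That introduces an upward bias, because sampling noise always makes one allele the winner. How much? A balanced site gives about 0.59 at twenty reads, 0.56 at fifty and 0.54 at a hundred, whereas a true 0.70 is barely inflated at fifty. With 60 million reads I can afford that minimum depth. Statistical phasing or a likelihood model would help distinguish 50:50 from 55:45, which I don't need.

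Could something else imitate skew? Regulatory variants in outbred animals can unbalance individual genes, but they shouldn't move the median across many genes once escapees are removed. The core's checks and WASP filtering already cover mixed samples, aneuploidy and mapping bias. Outbred stocks can share long haplotypes, though, so an occasional female may have too few informative genes to call.

Then there's the liver itself. Many hepatocytes are polyploid, but genome doubling copies the existing active and inactive chromosomes together, preserving the choice. Large clones could make one piece unrepresentative in a diseased or repopulated liver. In young, chow-fed rats, an ordinary tissue piece should span many small patches, so I see no reason to sequence additional lobes.

I'll count RNA alleles at DNA-confirmed heterozygous exonic X sites, excluding escape genes and any pseudoautosomal sequence, and keep the best-covered site per gene with at least fifty fragments. Then I'll rank animals by median major-allele fraction and pick those at about 0.70 or above, leaving any with fewer than roughly ten genes uncalled. I'm confident this is adequate for choosing tissue, with only borderline livers liable to swap sides.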